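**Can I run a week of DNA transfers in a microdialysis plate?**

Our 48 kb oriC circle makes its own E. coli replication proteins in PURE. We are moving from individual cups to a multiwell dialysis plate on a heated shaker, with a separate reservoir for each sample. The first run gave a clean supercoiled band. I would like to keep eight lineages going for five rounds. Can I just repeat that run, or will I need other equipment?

**Best answer:** Extrapolating from that clean band would overstate stability, because smaller, faster-copying circles may take a few rounds to show. It would be equally hasty to conclude that you need a droplet generator. These parasites probably form when the large circle breaks and is religated, and suppressing their formation can carry a short series in ordinary wells.

The essential addition is **8% (w/v) dextran 200,000 in every sample and every reservoir, in all rounds**.

1. Check expression on the whole circle by supplying purified proteins in groups and then individually. Primase and single-stranded DNA-binding protein are likely shortages. Raise them with translation-enhancing N-terminal tags or codon optimization.
2. Flank oriC with inward-facing ter sites and provide Tus, RecG, RecJ and exonucleases I, III and V. These curb aberrant products but cannot replace dextran.
3. Load 10 µl at 50 pM template against 150 µl, using a 6–8 kDa membrane. Shake at 37°C for nine hours. Reserve some wells for a series without dextran lasting three rounds or more.
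4. Dilute a sample fivefold in replication buffer containing supercoiling and repair enzymes and RNase A. Give intermediates 15 minutes at 37°C to finish.
5. Measure the full-length supercoiled band on 0.5% agarose beside a dilution series. Some linear DNA and signal in the gel wells are normal.
6. Calculate F = supercoiled output/input and dilute the unpurified reaction F-fold into fresh mix. Total doublings are the sum of log2(F).
7. Look for steady F and no growing lower bands. Sequence the last product, since origin mutations leave size unchanged and gels miss rare deletions.

Expect the final lanes to resemble the first, but let your controls confirm this in your plate. Support is limited to this dextran recipe and a few dozen doublings at most. Longer runs may need compartments, and dextran is not known to clear parasites already present.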